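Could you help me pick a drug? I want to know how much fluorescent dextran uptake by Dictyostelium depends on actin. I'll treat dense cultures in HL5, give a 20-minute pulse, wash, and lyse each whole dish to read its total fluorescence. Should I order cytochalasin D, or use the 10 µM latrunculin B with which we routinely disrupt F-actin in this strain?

You're using a drug to create a background reading, so it's fair to ask what else it does. A treatment that closes one route can open another, and that spoils the subtraction if the second route adds to the measured signal.

Latrunculin B does open a route in Dictyostelium. At your dose, nanotubes between cells become roughly 25 times as frequent, perhaps supported by microtubules. Someone measuring cell-to-cell transfer would need 50 µM cytochalasin D for a tube-free control.

You, however, will pool every cell in the dish. Extra tubes may well form, but dextran passing from one cell to another ends up in the same lysate, and the total is unchanged. Use your 10 µM latrunculin B, keep it present during the pulse, and compare it with matched DMSO as usual.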